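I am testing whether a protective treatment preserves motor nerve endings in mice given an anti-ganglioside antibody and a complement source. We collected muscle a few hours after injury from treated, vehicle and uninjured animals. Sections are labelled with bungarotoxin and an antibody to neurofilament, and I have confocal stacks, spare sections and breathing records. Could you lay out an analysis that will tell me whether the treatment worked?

Make your primary outcome the percentage of terminals with normal, continuous branching. Within hours of injury, neurofilament can break into pieces that remain over the endplate and still stain. Measuring intensity or counting positive endplates then credits damaged terminals as preserved, which can hide a treatment effect entirely.

1. Examine pilot injured and uninjured tissue from your collection time. See whether the stain vanishes or breaks up, save reference images and fix your criteria before comparing treatments.
2. Have a colleague code the files. Choose at least 100 endplates per mouse with only bungarotoxin displayed, so that nerve appearance cannot influence selection.
3. Classify each terminal by eye. Continuous, well-defined branches are normal. Disconnected pieces or puncta are fragmented, however bright or widespread. No staining above background is absent.
4. Trace doubtful breaks through the stack, since projections can hide gaps and sectioning can create them. Let uninjured muscle set the allowance for irregularity.
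5. Calculate percentage normal = 100 × normal / (normal + fragmented + absent) for each mouse, and compare groups with mice as replicates. Fragmented terminals always count as injured.
6. Report all three categories, with intensity and coverage as secondary measures.
7. Check that uninjured muscle scores overwhelmingly normal and that a second blinded scorer agrees.
8. Use spare sections to confirm similar antibody deposition in treated and vehicle mice. Then compare your scores with C3c, membrane attack complex and the breathing records.

If the pilot shows that injury clears the stain, signal measurement is adequate. The evidence for shape scoring is limited, so repeat the pilot whenever antibody, strain, dose or timing changes. Describe fragmentation as cytoskeletal injury, because it does not establish permanent denervation.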